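A microscope scanning at 30 frames per second visits each neuron once every 33 milliseconds. A fast calcium indicator can peak between visits, which is probably one reason it gives smaller signals than its slower predecessor. Judged by the older indicator's norms, healthy animals look impaired.

Microbiologists meet a similar difficulty when they multiply all antifungal peptide doses by one factor to allow for growth medium. Some peptides need the increase. Others, probably helped by salt tolerance, do not, and a supposedly mild dose halts growth. In both fields, a number describing one group has been mistaken for a constant.

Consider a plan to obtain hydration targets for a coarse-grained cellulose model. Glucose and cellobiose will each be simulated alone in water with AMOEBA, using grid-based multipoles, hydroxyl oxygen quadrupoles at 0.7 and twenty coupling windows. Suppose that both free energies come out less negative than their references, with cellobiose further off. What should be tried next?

The recipe contains an empirical adjustment made for other compounds, and an adjustment supplies what its original subjects needed, whether or not the new ones do. The factor of 0.7 corresponds to the inherited norm or the dose multiplier, and its original subjects were small alcohols.

The analogies cannot give the error's sign, which comes from the chemistry. Oxygen quadrupoles help represent lone pairs, and shrinking them costs about 1 kcal/mol of hydration per hydroxyl. Glucose has five hydroxyls and cellobiose eight, so a model fitted to these targets would increasingly understate hydration as chains lengthened.

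The next run should use full gas-phase oxygen quadrupoles. Divide each affected component by 0.7, add no hydrogen scaling, and run three replicates. Expect roughly −26 to −27 kcal/mol for glucose and −42 for cellobiose. Because the glucose reference is uncertain, also look for about 11 hydrogen bonds between glucose and water. The change makes concentrated solutions diffuse even more sluggishly, so adopt it for targets below about 0.5 mol/kg.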